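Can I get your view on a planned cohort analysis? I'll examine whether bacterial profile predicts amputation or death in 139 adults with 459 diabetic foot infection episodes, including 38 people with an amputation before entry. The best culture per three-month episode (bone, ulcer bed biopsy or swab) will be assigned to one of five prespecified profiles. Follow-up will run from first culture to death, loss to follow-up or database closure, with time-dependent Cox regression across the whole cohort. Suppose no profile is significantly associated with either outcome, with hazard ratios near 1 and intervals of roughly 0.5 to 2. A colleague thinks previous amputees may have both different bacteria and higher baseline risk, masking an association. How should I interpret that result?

If this null result proved wrong despite sound model checks, I would first trace it back to your colleague's concern. Masking requires a harmful profile to be less common among previous amputees. If, as seems likelier, they carry more troublesome organisms, the association would be exaggerated instead. As a rough illustration, if previous amputation triples risk and affects 20% of one profile group versus 40% of another, the hazard ratio shifts about 1.3-fold. That could hide a modest effect, but pulling a true ratio of 2 or 3 down to 1 would need a much stronger imbalance.

I would also look at culture timing. Backdating a bone culture taken at amputation to the episode's start would let the outcome influence the exposure. This would more readily create an association than erase one, and updating profiles on the sampling date avoids it.

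I would report no evidence that these profiles predict amputation or death, with intervals that still allow a halving or doubling of hazard. Very large effects are unlikely, but clinically important ones remain possible. Stratifying the Cox model by previous amputation is a reasonable sensitivity analysis, and I expect it to leave that conclusion intact. Excluding those 38 people would mainly cost you precision.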